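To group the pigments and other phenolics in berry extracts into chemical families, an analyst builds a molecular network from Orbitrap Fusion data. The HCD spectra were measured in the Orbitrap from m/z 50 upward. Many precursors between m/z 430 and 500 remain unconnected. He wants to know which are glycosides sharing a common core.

**1. Most people would first loosen the similarity threshold. Will that help?**

It cannot restore missing peaks. A Fusion poorly detects fragments beyond about five times the first mass. Starting at 50, fine on a Q Exactive, weakens those above 250, including cores near 300.

**2. What should he do?**

He should reacquire from about 85, capture smaller fragments in separate scans, and rebuild the network.

**3. Is improvement certain?**

No, findings differ among labs. He should first compare a glycoside standard's absolute core-ion intensity at both starts, keeping other settings equal.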